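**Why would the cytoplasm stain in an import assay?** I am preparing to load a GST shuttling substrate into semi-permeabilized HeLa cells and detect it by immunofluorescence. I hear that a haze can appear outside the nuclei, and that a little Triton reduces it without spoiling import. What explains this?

The usual practice is to keep all detergent out of the transport mix to protect the nuclear envelope, but this sacrifices a useful way to clean up the image. Triton's effect on the envelope depends on concentration. At 0.25% it lets antibodies into nuclei. At 0.01% it does not, and cargo still accumulates.

**Likely cause:** The haze is probably substrate adhering non-specifically to cytoplasmic remnants, with Triton suppressing that adhesion.

**Remedy:** Add Triton X-100 to 0.01% in the import mix and any subsequent export mix, for example 1 µL of a 1% stock per 100 µL final volume. Expect the haze to fade, though it may not vanish. The fallback is BSA at a full 10 mg/mL, which looks slightly less effective by eye.

**Verification:** Compare both additives with an unsupplemented reaction, checking that nuclear brightness holds. After the whole incubation, PARP staining performed without detergent should be absent from nuclei, but present in a 0.25% control. Also test unfixed nuclei with cargo-sized dextran. Reduce the dose or switch to BSA if only Triton-treated nuclei admit it. Otherwise, make 0.01% routine.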